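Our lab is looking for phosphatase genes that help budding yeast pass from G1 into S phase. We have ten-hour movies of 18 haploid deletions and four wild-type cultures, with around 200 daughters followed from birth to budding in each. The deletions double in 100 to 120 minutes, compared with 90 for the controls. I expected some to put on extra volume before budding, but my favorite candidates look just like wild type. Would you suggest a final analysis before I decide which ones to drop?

Score every deletion on G1 duration among daughters of matching birth size before dropping any. Slower growth alone hardly lengthens that interval in your range, but it does reduce volume gain. A strain doubling in 120 minutes could wait 40 minutes and gain exactly what your control gains in 30, so normal volumes may conceal the delays you want.

1. Exclude cells born within 100 minutes of the movie's end.
2. Lay ten equal-width bins across the shared part of the mutant and control central 80% birth-size ranges.
3. Average the binwise differences in median duration, taking mutant minus control.
4. Merge binwise rank-sum P values with Fisher's method, starting at a 0.001 cutoff.
5. Score the controls against each other to choose a minimum effect, and retest hits with 300 daughters.

Positive scores suggest genes that promote G1/S, although delayed bud emergence would look similar. We are assuming that deletions and poor nutrition slow cells alike. At least confirm that your wild type's curves of duration against birth size coincide on carbon sources giving 90–120 minute doublings.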